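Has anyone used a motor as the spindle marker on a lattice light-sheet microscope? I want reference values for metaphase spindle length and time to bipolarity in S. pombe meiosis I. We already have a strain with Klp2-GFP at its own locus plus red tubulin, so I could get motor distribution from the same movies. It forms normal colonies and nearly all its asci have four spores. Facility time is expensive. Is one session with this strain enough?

Book time for a strain with untagged Klp2 and the same tubulin marker as well. Tagged spindle motors can behave like weak mutants in meiosis I while colonies and asci look normal, because abnormal spindles often finish dividing. Klp2-GFP can lengthen the metaphase spindle and occasionally delay bipolarity, which would bias both your reference values. It can alter mitotic dynamics too.

Record both strains in meiosis I, in mitosis on mating medium and in mitosis on rich medium. Unmated cells dividing beside the zygotes give you the middle condition, which tells you whether the medium contributes. Acquire a volume every minute for three to four hours, continuing through breakdown.

Cut each trace into assembly, plateau and elongation, and compare lengths, durations, velocities and visible defects within each. Around 20 cells per group will expose large shifts, although rare delays need more.

Take your reference values from the untagged strain, and map Klp2 only in phases where the strains agree. Few constructs have been characterized this way, so your own comparison has to settle which phases those are.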